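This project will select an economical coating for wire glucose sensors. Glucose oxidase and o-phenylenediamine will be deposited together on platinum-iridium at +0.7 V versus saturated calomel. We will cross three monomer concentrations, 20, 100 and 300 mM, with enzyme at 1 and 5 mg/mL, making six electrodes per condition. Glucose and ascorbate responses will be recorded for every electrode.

Recipes will be ranked by ascorbate current divided by glucose current at 1 mM each, with the lowest preferred. Neither blocking alone nor enzyme-to-monomer ratio will guide selection, because dilute monomer can seal well yet entrap little active enzyme, reducing sensitivity by tens of times. The 300 mM groups will be the reference, and dilution will be accepted only if glucose sensitivity holds. Savings will come first from enzyme, where a fivefold cut may be harmless. Because published trends are inconsistent, we will verify both expectations on our electrodes.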